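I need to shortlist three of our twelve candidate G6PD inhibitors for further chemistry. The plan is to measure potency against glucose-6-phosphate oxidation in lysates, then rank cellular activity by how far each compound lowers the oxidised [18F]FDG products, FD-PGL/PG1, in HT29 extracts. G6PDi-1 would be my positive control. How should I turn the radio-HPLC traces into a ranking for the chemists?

My ranking assumes that inhibition shrinks the peak, and my own positive control undermines that. In intact HT29, 50 µM G6PDi-1 pushes up FDG uptake and the FD-PGL/PG1 fraction. DHEA does too, despite inhibiting well in lysates. I could end up discarding active compounds.

So I need directions before scores, particularly as labs differ in what they find. I'll pretreat live cells for 1 h with each candidate, G6PDi-1 or vehicle, label for 1 h at 1 g/L glucose, and log uptake per cell alongside the product fraction. A flat response will stay unresolved until I know the compound is active and the peak is well clear of background.

I also need to establish what feeds the peak in our stock. That means separate G6PD, H6PD and non-targeting siRNA pools at 12.5 nM, an immunoblot, and drug-free labelling at 72 h. I expect a substantial drop with G6PD depletion and little with H6PD depletion.

Any compound that raises the fraction stays in contention, and I'll judge its cellular activity by another assay.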